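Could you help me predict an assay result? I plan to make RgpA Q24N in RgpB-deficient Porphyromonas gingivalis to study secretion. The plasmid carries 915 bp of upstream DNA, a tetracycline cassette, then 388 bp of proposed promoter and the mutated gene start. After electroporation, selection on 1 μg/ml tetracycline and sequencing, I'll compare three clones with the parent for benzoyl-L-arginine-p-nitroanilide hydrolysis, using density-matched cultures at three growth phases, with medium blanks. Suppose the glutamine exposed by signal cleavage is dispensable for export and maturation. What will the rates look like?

Your mutants carry a tetracycline cassette that the parent lacks, so could that shift rgpA expression by itself? It would have to separate the gene from an important regulatory site or drive substantial transcription into it. Here it sits upstream of 388 bp of retained native sequence, which is normally ample for a bacterial promoter and its nearby control sites. Since rgpA is already strongly expressed, any read-through should add comparatively little. I wouldn't expect the cassette to change the result.

With RgpB absent and Kgp specific for lysine, hydrolysis of this substrate essentially reports mature RgpA. Residue 24 lies at the start of the propeptide, which is removed during maturation, so the mutant's finished enzyme is identical to the parent's. If export and processing don't need that glutamine, all three clones should give blank-corrected rates close to the parent's at each growth phase, within ordinary culture-to-culture scatter. Absolute activity may change as the cultures age, but mutant and parent should track together.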